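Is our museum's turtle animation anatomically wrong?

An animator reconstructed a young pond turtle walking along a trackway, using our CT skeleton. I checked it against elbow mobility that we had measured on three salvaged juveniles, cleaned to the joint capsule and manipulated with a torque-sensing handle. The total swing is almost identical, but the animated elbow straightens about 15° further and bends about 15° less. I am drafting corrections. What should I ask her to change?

Possibly nothing. A living joint can sweep through the same total angle as a dead one while starting and finishing elsewhere. Although cleaning a joint makes it more mobile, your three elbows do not mark the outer edge of turtle movement.

What would settle this best is footage showing the bones of a walking turtle, ideally biplanar radiographs. Compare all three rotations from one footfall to the next, and base corrections on that.

Until then, work through these checks.

1. Separate the data by turtle. Note where flexion and extension ended and what the other two rotations were doing.

2. Revisit the nearly straight poses. Few samples or low stopping torques could mean you never reached the limit. If the elbows can take more load, retest them, ignoring any attempt that stretches the capsule loose or rips it.

3. Export the animated elbow as a rotation matrix, A. Its separation from a measured pose B is arccos((trace(AᵀB) − 1)/2). Find the smallest separation for each questionable frame.

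4. See how far each turtle goes beyond its two companions, and whether the animation is much worse. By chance alone, a fourth turtle would out-extend all three a quarter of the time. Close agreement is no guarantee either, since you may have stopped early on all of them.

5. If her software enforces joint stops, ask for versions using your values and more generous ones.

Expect sizeable discrepancies. Salamander hips can extend around 20° further during walking than cadaver tests suggest, with some 40° separating individual cadavers. That is only a tentative guide from another animal, so your own comparisons matter more.

Do request changes if bones pass through each other, the elbow comes apart, or the pose is far outside any reasonable individual spread. Otherwise, record the excess in the exhibit notes and call the walk a possible reconstruction that still needs checking against live turtles.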